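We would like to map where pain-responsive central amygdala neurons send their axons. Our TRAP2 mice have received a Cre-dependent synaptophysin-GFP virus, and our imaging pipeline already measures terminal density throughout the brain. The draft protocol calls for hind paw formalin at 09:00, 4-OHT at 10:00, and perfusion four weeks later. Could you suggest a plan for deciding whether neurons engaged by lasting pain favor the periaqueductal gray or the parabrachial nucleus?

Your map depends on which cell bodies get tagged, so first shift 4-OHT to 14:00. Being held and injected induces CreER in central amygdala neurons, and a morning dose can mark their axons along with those you want. A saline map would expose the problem without telling you which terminals in a formalin mouse to disregard. After five hours, the needle response should have mostly passed while the formalin response continues.

1. Confirm this provisional timing in reporter animals. Give 4-OHT two or five hours after formalin or saline, and give another group 4-OHT only. Favor near-baseline saline with robust formalin labeling over the brightest signal.
2. Habituate the tracing mice for five days, and label them awake, since general anesthesia activates this nucleus.
3. Inject 50 mg/kg 4-OHT intraperitoneally, freshly made at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.
4. Verify that formalin mice have more tagged cell bodies than saline mice, then compare terminal density in the two targets within each animal.

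Interpret the projections as those of neurons active during emerging sensitization, since cells that fired only initially may be absent.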